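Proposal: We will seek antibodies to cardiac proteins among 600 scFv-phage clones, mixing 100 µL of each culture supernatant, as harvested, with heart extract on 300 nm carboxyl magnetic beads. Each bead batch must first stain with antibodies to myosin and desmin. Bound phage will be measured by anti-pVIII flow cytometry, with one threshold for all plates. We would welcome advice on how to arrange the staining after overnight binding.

Review: The familiar objection, that coupling might leave no recognisable protein on the beads, is met by the myosin and desmin check.

What should shape the staining is that equal volumes will contain unequal amounts of material, and the detector cannot tell why any of it is attached. Incidental adsorption grows with dose, so in such assays a concentrated inactive sample can outshine a dilute active one.

Here the dose is each clone's phage yield, and the detector is an antibody to the coat that all clones share. If the authors follow habit and clear away unbound phage before staining, prolific clones will tend to cross the threshold whatever their scFv. Raising the threshold would then sacrifice real binders from poorer cultures.

I recommend adding the primary antibody to the unwashed bead and phage mixture. This may look wasteful, since free phage compete for it, but on these beads it can give lower background that depends less on titre, while binders remain detectable. The competition is probably what helps, by leaving less antibody for stray phage on the beads, although that explanation is untested.

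Use mouse anti-pVIII at 1 µg/mL for one hour, shaking at room temperature. Spin at 8,000 × g for 10 minutes, wash once in PBS, and add secondary at about 4 µg/mL. As the evidence comes from one system, first test phage lacking scFv at 10^8 to 10^10/mL with and without the early wash, include a known binder, and keep the workflow with the steadiest baseline.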